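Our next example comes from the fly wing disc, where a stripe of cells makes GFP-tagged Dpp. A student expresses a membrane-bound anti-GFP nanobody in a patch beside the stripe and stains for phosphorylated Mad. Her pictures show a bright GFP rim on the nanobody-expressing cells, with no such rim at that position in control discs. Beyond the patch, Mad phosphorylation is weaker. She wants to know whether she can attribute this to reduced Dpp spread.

Ordinarily we read the downstream response as the effect of trapping, which goes wrong if the nanobody never caught the ligand. That can happen despite a compatible tag, as with worm EGL-17::YPET, and we would then build a sink from the appropriate receptor isoform.

But notice her bright rim, present only with the nanobody. This Dpp is being captured, so she needs no replacement binder. She should measure phosphorylated Mad at equal distances from the stripe in stage-matched trap and control discs, and read the reduction as the consequence of intercepted Dpp.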